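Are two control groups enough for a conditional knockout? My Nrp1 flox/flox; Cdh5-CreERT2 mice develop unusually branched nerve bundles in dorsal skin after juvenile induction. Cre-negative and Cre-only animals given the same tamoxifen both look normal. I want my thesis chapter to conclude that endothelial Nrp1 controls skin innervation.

Your controls address tamoxifen and Cre effects, but neither identifies the responsible cell. In skin, Cdh5-CreERT2 also recombines the perineurium, a VE-cadherin-positive sheath around nerve bundles where receptor deletion can itself change branching.

Check whether reporter-positive sheath cells normally express Nrp1 and lose it after induction. If so, you need a more selective driver: one confirmed to spare perineurium for your endothelial claim, or Krt19-CreERT to test the sheath, although its sparse labeling can hide an effect. Until then, conclude that Nrp1 is required in Cdh5-expressing cells, with endothelial and perineurial contributions unresolved.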